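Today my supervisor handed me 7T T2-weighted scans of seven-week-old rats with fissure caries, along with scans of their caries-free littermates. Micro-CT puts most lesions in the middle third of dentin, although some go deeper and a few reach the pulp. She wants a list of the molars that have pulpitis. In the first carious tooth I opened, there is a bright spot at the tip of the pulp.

I cannot count that spot, because the littermates' healthy horns will almost all be bright too. I will map their brightness first and label anything matching it indistinguishable from normal, leaving early pulpitis to histology. Ranking peaks will not help, since advancing inflammation enlarges the bright area without detectably intensifying it. Instead I will follow adjacent slices, flagging wider coronal brightness as probable spread and a dark patch at an exposure as probably the worst disease. Evidence for these patterns is limited, so I will request matched sections.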